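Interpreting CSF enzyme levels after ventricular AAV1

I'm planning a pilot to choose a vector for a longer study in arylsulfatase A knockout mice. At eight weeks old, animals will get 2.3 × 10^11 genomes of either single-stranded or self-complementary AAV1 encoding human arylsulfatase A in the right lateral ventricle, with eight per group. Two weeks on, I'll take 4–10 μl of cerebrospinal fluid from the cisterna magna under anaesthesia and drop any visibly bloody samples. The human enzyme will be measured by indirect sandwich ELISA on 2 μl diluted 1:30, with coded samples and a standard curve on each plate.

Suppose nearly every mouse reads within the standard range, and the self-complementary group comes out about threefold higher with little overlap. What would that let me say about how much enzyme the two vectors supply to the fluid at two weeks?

Your two vectors use the same capsid and route to make the same protein, and the mice have no human enzyme of their own. Concentration reflects both supply and removal, but bulk fluid turnover and cellular uptake should be similar between groups. With readings on the standard curve and bloody samples dropped, the concentration ratio should track the supply ratio.

Antibodies are one thing that could upset that, since knockouts will see the enzyme as foreign and could clear it or mask it in the ELISA. To create your result from equal supply, though, they would have to hide about two thirds of the enzyme consistently and selectively in the single-stranded group. That is unlikely at two weeks, when the response is still developing. If anything, earlier expression from the self-complementary vector should provoke antibodies sooner and narrow the gap.

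Timing matters more for how you use the result. Single-stranded genomes must become double-stranded before they express, so that group may still be rising. This is a likely cause of a real difference at two weeks and doesn't undermine your measurement, although the gap could shrink later.

You could therefore say that, at the same nominal genome dose, your self-complementary preparation gives about three times the concentration of human arylsulfatase A in cisternal fluid at two weeks, most reasonably because it is supplying roughly three times as much. That is a sound relative comparison of enzyme protein, though it isn't an absolute secretion rate. Whether the advantage lasts through your longer study would need a later sample.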